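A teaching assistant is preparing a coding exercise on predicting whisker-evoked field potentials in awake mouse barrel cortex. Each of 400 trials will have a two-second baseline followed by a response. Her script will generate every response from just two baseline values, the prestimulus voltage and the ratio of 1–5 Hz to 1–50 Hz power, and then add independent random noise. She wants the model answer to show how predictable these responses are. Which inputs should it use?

**When does the usual 1–5 Hz ratio understate predictability?**

It does so for real whisker responses in awake mouse barrel cortex, where tuning the numerator band raises held-out variance explained by about half.

**Could a wider band reveal anything more here?**

No. The script builds each response from voltage and the 1–5 Hz ratio, and the remainder is independent noise. Other frequencies hold no additional information.

**What should the model answer do?**

It should fit the responses using prestimulus voltage and the ordinary 1–5 Hz ratio, and report variance explained on held-out trials.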